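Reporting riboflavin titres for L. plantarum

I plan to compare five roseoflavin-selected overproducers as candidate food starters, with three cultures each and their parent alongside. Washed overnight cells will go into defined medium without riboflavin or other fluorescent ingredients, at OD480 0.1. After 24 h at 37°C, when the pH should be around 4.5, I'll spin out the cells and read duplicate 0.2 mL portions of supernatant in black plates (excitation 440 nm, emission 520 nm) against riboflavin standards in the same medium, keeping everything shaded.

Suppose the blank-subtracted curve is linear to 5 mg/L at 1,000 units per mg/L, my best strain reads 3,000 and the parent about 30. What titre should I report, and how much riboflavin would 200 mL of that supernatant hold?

Your conversion depends on riboflavin being equally bright in spent supernatant and in the fresh medium used for standards. The obvious difference is acidity, but riboflavin fluorescence is broadly flat from about pH 4 to 8, with strong quenching only in more acidic or alkaline solutions. At pH 4.5, I would expect a difference of roughly a few percent at most. Absorption of the excitation light by riboflavin itself is modest at these concentrations and is already covered by your linear curve.

The other question is whether the cells release something else that fluoresces. The parent reads only 1% of your best strain, so general culture background is negligible. FMN and FAD also emit here, but these phosphorylated cofactors mostly stay inside cells, and roseoflavin-selected strains typically have a deregulated rib operon and release riboflavin itself. They would need to make up a substantial share of the extracellular flavin to shift your result, which is unlikely. Shading takes care of the main route of loss, and the concentration is far below the solubility limit.

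Taking your readings as blank-subtracted, 3,000 units falls within the linear range, so report 3.0 mg/L extracellular riboflavin, measured by fluorescence after 24 h at 37°C in defined medium, with the spread across your three cultures. A 200 mL portion of that supernatant holds 0.60 mg. The parent corresponds to about 0.03 mg/L, which you should report as below the quantification limit if 30 units is not comfortably above the scatter of your blanks.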